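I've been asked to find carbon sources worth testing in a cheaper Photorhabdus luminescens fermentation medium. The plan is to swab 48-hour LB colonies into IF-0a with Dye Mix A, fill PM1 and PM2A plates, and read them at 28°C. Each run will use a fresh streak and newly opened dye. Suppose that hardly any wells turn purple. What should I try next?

Tired cells or spoiled dye would be the usual suspects, but both will be fresh.

What I haven't questioned is the liquid common to all the wells. A kit's background is assumed to be harmless and to supply whatever isn't being tested. If either assumption fails for an organism, every test weakens together, and the negatives say little about the substances tested.

Here I would be crossing usable feedstocks off the list. IF-0a is reported to inhibit Photorhabdus growth and respiration, for unknown reasons, and the strains tested couldn't use inorganic nitrogen. That comes from one laboratory, but it means that enriching the same fluid could waste weeks.

So I'll replace the fluid before trying extra nutrients. I'll make ammonium-free M9 with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, and add dye to 1×. These carbon plates will get 0.05% Casamino Acids for nitrogen, kept low because amino acids also supply carbon. If we later screen nitrogen sources, those plates will get 20 mM mannose instead.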